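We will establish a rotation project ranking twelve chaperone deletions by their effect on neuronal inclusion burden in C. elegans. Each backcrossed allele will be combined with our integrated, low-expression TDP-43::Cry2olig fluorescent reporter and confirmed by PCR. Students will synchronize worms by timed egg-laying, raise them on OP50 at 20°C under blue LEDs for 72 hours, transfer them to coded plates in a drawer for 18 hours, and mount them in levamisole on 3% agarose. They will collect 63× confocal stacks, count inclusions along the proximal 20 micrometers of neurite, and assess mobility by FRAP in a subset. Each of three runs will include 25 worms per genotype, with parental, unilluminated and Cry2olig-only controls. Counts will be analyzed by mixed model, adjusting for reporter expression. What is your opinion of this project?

Let's follow an inclusion from the LEDs to the microscope. Blue light drives Cry2olig to cluster, bringing the attached TDP-43 together. In darkness the photoreceptor relaxes, and its clusters disperse over roughly tens of minutes to a few hours. Our worms then spend 18 hours in a drawer, which allows ample time for that reversal before anyone counts them.

Could TDP-43 hold the inclusions together anyway? Prolonged illumination can mature some into stable aggregates, but low expression makes that less certain, and nothing here establishes that they persist. We could therefore get counts near zero across genotypes. If some survive, our ranking would mix formation with dissolution and clearance, and a deletion that greatly increases reversible inclusions could look inactive. FRAP would describe only the survivors. The unilluminated and Cry2olig-only controls would not tell us how much TDP-43 signal disappeared overnight.

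The illumination deserves thought too, because three days of blue light can stress worms and delay development, particularly in chaperone mutants. However, Cry2olig responds to modest intensities, nothing stated implies a harmful dose, and comparison with unilluminated animals should reveal gross injury. Blue confocal light could also create fresh clusters, although that matters much less in animals already activated for days.

The remaining steps raise little concern. At 20°C the original worms will be adults, easily distinguished from their offspring. Brief levamisole exposure is shared across genotypes, while integration and expression adjustment limit differences in reporter dose. Coding the plates is useful, but it does not require darkness or an overnight wait.

I would make one change: replace the drawer period with continued illumination on the coded plates, then mount and image each small batch within a fixed interval, roughly ten minutes after removal. I am confident that reversible clusters would disappear overnight, though unsure how large a stable fraction would remain. As written, the project carries a substantial risk of erasing the differences we want to rank.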